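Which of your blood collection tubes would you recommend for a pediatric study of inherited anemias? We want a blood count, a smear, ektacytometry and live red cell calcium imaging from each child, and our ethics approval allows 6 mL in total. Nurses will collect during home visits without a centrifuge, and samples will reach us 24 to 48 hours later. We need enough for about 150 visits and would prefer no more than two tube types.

I don't sell tubes, but I would use one 2 mL K2EDTA tube for the count, smear and ektacytometry, and 2 mL in citrate-phosphate-dextrose-adenine (CPDA) for imaging in calcium-containing buffer. Fuel and cold help keep cells from becoming leaky to calcium. Standard CPDA tubes are too large, so ask your pharmacy for sterile ones with 0.28 mL CPDA-1 per 2 mL blood, or use chilled gel-free lithium heparin. That leaves 2 mL for a discard or redraw. Order about 200 of each, plus extras for controls.

Have nurses draw EDTA last, fill to the mark and make two air-dried smears at the visit, because morphology deteriorates overnight.

Aim for 24 hours, as patient cells may deteriorate faster. Ship both at 4°C, never frozen. Calcium stability varies between labs and some stomatocytoses are cold-sensitive, so pilot patient and control blood fresh and out to 48 hours. Include a healthy control drawn at the same time with each shipment.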